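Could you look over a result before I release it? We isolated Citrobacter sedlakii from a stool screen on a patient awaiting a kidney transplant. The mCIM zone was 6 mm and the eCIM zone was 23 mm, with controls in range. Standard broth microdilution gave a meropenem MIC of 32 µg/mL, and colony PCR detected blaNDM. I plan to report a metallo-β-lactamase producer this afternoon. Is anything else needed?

Zones like these arise when a suspension destroys the meropenem in a disk and EDTA prevents that loss, usually by removing the zinc that a metallo-β-lactamase needs. The pattern can occasionally mislead in a carbapenem-susceptible isolate with no carbapenemase gene. There, the heavy inoculum may let this species' serine enzyme, SED-1, drain the disk, while EDTA plus meropenem may suppress the cells. Such isolates need inhibitor tests or sequencing before anyone decides either way.

Yours is highly resistant at the standard inoculum and carries blaNDM. Resistance and genotype therefore agree with the 17 mm increase, which comfortably meets the 5 mm criterion. C. sedlakii can acquire real metallo-β-lactamases, so the species name is no reason to hesitate.

Release the report as carbapenem-resistant C. sedlakii producing an NDM metallo-β-lactamase. Tell infection prevention and the transplant team today, continue contact precautions, and follow local rules for public health notification and isolate referral. You do not need relebactam disks or an inoculum series first.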